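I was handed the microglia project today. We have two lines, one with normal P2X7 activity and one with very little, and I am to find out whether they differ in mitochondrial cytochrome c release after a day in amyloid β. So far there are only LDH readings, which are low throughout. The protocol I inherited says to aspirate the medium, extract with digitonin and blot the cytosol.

Where could the protein be after a whole day? Microglia appear to pack released cytochrome c into microvesicles, and loading seems to depend on P2X7. My normal line could release more, export more and end up with the fainter cytosolic band. Low LDH doesn't reassure me, since intact cells shed vesicles. I need to measure what the mitochondria lose, and I must keep the medium.

1. I'll run treated and untreated wells for both lines, so that each has its own baseline.
2. I'll spin the medium from every well at 800 × g for 10 minutes at 4°C and pool the pelleted cells with the adherent harvest.
3. I'll spin that supernatant at 10,000 × g, trying 30 minutes first, and save the liquid. After lysing the vesicle pellet, I'll add 1 µg of carbonic anhydrase as a loading standard.
4. I'll count and fractionate the cells, with digitonin titrated separately for each line.
5. I'll blot known cell equivalents of mitochondria (M), cytosol (C) and vesicles (V) for cytochrome c. Total vesicle protein wouldn't tell me about cargo.
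6. I'll divide M by VDAC to get m, provided treatment leaves VDAC unchanged. Each line's loss is then L = 100 × (1 − m_treated/m_untreated).
7. I'll report the difference in L in percentage points, with a confidence interval across independent experiments, and show C and V beside it.

The evidence for export is only semiquantitative, so I want my own accounting. Degradation or reduced synthesis could also lower M. If gains in C and V cover the loss, the treatment-induced change in (C + V)/(M + C + V) should rank the lines as L does. If protein is missing, I'll assay the saved liquid and describe L as net depletion. I'll also probe V for mitochondrial markers, since mitochondria or apoptotic bodies could pellet there.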